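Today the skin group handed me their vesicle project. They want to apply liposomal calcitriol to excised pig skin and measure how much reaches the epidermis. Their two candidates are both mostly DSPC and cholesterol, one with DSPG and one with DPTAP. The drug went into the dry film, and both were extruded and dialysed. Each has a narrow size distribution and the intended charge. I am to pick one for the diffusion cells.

I doubt I want either. Both are built on DSPC, so whatever their charge, I expect about 98% of the calcitriol to be gone already, and I could mistake that for poor skin penetration. Tidy size distributions tell me nothing about content. I will remake them with unsaturated DOPC, which should keep roughly 60% at similar size and charge. Since those figures may not carry over exactly to our recipe, I will compare drug amounts before extrusion and after dialysis by reversed-phase HPLC, then set the applied dose from the assay.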